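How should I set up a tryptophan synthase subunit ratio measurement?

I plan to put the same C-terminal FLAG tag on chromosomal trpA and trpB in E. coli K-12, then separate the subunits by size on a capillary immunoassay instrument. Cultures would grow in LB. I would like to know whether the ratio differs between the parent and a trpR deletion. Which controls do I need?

Your two peaks will come from cells in which both subunits are modified, growing in a broth that supplies tryptophan. You could therefore get a tidy ratio from cells unable to make enough of their own.

The reason to check comes from budding yeast. In at least one background, C-terminal tags on Arg2 and Arg5,6 are each tolerated but together make cells require arginine. Which pair fails also changes when SAM5 is deleted. That does not establish a problem with TrpA and TrpB, but it shows why passing each tag separately is insufficient.

For both the parent and the trpR mutant, assemble untagged cells, each single-tagged strain and two independent, verified double-tagged isolates. Wash away the LB, adjust to OD600 0.5, and spot 3 μL of tenfold dilutions on M9 glucose plates with and without tryptophan. This tests growth, so any claim about synthesis rate needs its own flux measurement.

Where both isolates grow like their controls, measure the ratio as planned. Where either falls behind without tryptophan, compare single-tagged strains normalised to total protein.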